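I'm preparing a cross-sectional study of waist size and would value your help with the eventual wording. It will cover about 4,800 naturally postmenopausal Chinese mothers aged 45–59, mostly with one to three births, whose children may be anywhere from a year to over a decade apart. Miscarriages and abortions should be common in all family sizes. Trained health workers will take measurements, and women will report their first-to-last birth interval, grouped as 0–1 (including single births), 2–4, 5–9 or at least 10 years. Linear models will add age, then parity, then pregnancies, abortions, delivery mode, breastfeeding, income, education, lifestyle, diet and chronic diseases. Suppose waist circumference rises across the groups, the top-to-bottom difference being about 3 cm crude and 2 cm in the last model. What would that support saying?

My first question is whether interval, parity and pregnancies overlap too much to separate. They will be correlated, but women with two or three births can have very different intervals, and frequent miscarriages and abortions loosen the link between pregnancies and births. With a waist standard deviation of roughly 9 cm and several hundred women in each extreme group, I'd expect a standard error around 0.5 cm. Even tripling the variance would leave it below 1 cm. Collinearity should cost some precision, but a modest fall from 3 to 2 cm looks like ordinary adjustment.

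The reference group needs more thought, because it will consist mostly of women with one birth. The top-to-bottom contrast therefore partly depends on how parity is modelled. With a linear term, any special step between one and two births could leak into the interval estimate. To explain everything, that step would have to be about 2 cm beyond the usual per-birth difference, which seems large, and it would not explain a continued rise among the upper groups. I'd check this among women with at least two births, using 2–4 years as the reference.

Finally, adjustment removes a third of the crude difference, and imperfectly measured circumstances, such as rural background or weight before childbearing, could explain more. That limits causal wording, though the association remains reportable.

I'd write: "Among naturally postmenopausal Chinese mothers aged 45–59, a longer first-to-last birth interval was associated with larger waist circumference. Women with intervals of at least ten years had waists about 2 cm larger than those with a single birth or an interval of up to one year, after adjustment for age, parity and other measured factors." I'd add the confidence interval and the restricted analysis, and avoid suggesting that closer births would reduce waist size.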